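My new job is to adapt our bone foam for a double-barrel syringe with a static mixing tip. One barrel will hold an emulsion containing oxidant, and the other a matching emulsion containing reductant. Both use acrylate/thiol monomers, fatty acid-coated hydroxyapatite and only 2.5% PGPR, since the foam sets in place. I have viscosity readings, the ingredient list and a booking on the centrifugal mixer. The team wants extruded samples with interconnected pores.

I should give each barrel's emulsion its PGPR immediately ahead of its final water addition. For each, I will disperse the mineral and the appropriate redox component in monomer, then incorporate two of three aqueous portions. Next comes PGPR, cut 1:1 by mass with thiol that I subtract from the main charge. The third portion follows, and I load the barrel once the emulsion is uniform.

My mixer booking is only for dispersing powder. Spinning may leave the water unincorporated, so I will shake it in, 25 seconds at a time.

A shared stock containing both stabilizers would be convenient, but might never give stable emulsions. Dosing just before loading is tempting too, but could yield a smooth paste that sets with closed pores. The idea is to let the mineral settle onto droplets first, then give PGPR newly formed surface.

That explanation is unconfirmed, and success elsewhere has been uneven. I will try the same dose first, partway and last, extrude whichever emulsions survive, and look for pore windows under the electron microscope.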